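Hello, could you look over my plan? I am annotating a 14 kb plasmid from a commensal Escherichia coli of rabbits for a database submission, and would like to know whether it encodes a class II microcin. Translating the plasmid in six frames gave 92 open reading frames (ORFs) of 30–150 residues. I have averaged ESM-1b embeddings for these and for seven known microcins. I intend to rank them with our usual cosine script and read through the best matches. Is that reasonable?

Yes, use your script. Cosine becomes risky when a divergent peptide must beat tens of thousands of ORFs from a whole genome. Unrelated vectors with similar directions can then push it off every shortlist, and the remedy is Manhattan or Euclidean distance on unnormalized embeddings. Your question concerns one plasmid with 92 ORFs. That crowd of competitors is absent, and you could read the entire list in an afternoon.

Here is how I would proceed.

1. Confirm that the plasmid was treated as circular, so that an ORF spanning the ends of the sequence file is included.

2. Make sure the seven queries are full-length precursors and were embedded and averaged in the same way as the ORFs.

3. Calculate q·x/(‖q‖‖x‖) for each query q and ORF x, and sort from highest to lowest.

4. As a routine control, mix the known microcins in with your 92 sequences and see that they retrieve each other within the top five, leaving out matches to themselves. Evidence about these metrics is sparse and varies from lab to lab, so this quick check is worthwhile. The small background is appropriate because it is the one you are actually searching.

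5. Plot the scores, and start with any ORF that leads or comes second for several queries with a clear margin over the others.

6. Read the sequences for a double-glycine-type leader 15–18 residues long, with hydrophobic residues at −4, −7 and −12 relative to cleavage, and a glycine content near 12–26%. Something always ranks first, so rank alone does not identify a microcin.

7. Search the plasmid for a peptidase-containing ABC exporter and a membrane fusion protein. If they are present, look particularly closely at the adjacent ORFs.

Annotate a convincing match as a putative microcin. If the control works and nothing fits, state that none was detected on this plasmid.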